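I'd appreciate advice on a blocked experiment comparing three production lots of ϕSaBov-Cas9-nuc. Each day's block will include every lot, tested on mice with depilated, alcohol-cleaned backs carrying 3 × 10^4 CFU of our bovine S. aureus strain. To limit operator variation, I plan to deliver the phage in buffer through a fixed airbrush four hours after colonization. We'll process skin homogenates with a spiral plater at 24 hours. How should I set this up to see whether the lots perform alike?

The most important change is to replace the airbrush with hydrogel and a swab. On skin prepared like yours, this phage doesn't detectably reduce counts when sprayed in plain liquid, even at an MOI of 500. Good and poor lots would look equally inactive. At that same dose, swabbed gel does reduce counts, which gives you an effect to compare.

Evaporation is the leading suspect, since the cells need to express the Cas9 payload before it can kill them. Better spreading, longer contact or protection of the phage could contribute too, so I wouldn't rely on merely keeping the spray wet.

1. Titer all three lots and a non-targeting phage, and find out how long killing takes in broth.
2. Allow 1.5 × 10^7 particles per site, which is 500 for each of your 3 × 10^4 CFU.
3. Blend each preparation into Dynarex hydrogel, keeping the ratio of stock to gel constant. Other gels may work, but that is uncertain.
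4. Randomize mice within each day to the three lots or the non-targeting control. At four hours, swab a fixed amount over a marked area. Having one operator work from coded tubes will help with consistency.
5. During a pilot block, note when the sites stop being moist. If that comes before the broth killing time, try extra gel or a non-absorbent covering. These are sensible first attempts with no assured benefit, and whichever you adopt should apply to all groups.
6. Plate at 24 hours and analyze log counts with day as the blocking factor. Estimate each lot's reduction against the gel control, then the differences between lots, with confidence intervals.

If none beats the control, check activity and delivery before adding more phage. Keep your blocks and your spiral plater, and swab on gel from the first mouse.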